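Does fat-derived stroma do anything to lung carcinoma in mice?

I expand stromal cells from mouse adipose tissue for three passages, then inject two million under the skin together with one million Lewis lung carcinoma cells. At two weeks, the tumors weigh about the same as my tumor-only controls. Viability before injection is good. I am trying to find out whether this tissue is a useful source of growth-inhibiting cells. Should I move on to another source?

Best answer: Try fewer stromal cells before giving up. With fresh marrow stroma, your two-to-one mixture can conceal inhibition that is plain at one-to-ten, and even one-to-one may leave little to see. Whether cultured fat-derived cells share that behavior is uncertain. Results are mixed between labs even for marrow, so you need to test it yourself.

Stay at one million carcinoma cells, because lowering that number increases your stromal excess. Give about twelve mice per group zero, 100,000, one million, or two million stromal cells, and add 30,000 if you can. Keep the passage number unchanged, weigh at two weeks, and make 100,000 versus zero your planned comparison. Resist going higher just because few injected cells remain, as an early effect can outlast them.

If a dose works, repeat it with a new batch and include the same number of control cells, such as tumor-derived fibroblasts. Leave sorting and immune studies until then. For now, you can only say that you saw no inhibition at two stromal cells per tumor cell.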